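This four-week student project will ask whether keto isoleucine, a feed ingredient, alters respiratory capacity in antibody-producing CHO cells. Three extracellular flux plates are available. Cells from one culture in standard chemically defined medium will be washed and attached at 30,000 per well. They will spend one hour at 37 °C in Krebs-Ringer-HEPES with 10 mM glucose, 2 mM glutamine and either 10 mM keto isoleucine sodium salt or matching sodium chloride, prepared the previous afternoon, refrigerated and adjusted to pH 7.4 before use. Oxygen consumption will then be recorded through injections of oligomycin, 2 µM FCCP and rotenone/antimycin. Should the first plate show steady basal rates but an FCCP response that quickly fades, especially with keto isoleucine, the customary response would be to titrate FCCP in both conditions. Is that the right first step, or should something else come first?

Let's start with what FCCP does. Too little leaves respiration restrained by the proton gradient, while too much depolarizes mitochondria so far that substrate uptake suffers and respiration falls. A rise that quickly fades fits the second situation. Our buffer has no serum or albumin to bind FCCP, so 2 µM could well be too much, and the best dose may differ between conditions.

Before spending one of our two remaining plates, we should ask whether something else would make a titration pointless. Could the solutions have spoiled? Glutamine and the keto acid salt should both tolerate one refrigerated night, and we adjust the pH before use. Sodium chloride matches the added sodium and osmotic load. Steady basal rates also argue against cells progressively dying or detaching, and 30,000 cells per well is an ordinary density, unlikely to exhaust oxygen during a reading.

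Could fuel be limiting? We have no added pyruvate, but glucose and glutamine are plentiful for such a short assay. Keto isoleucine can itself be a fuel, while at high concentrations it may compete with pyruvate transport, tie up coenzyme A or inhibit 2-oxoglutarate dehydrogenase. At 10 mM, that might explain the faster fade. However, that would be part of the effect we want to measure, so adding fuels or lowering the dose now could hide it. Oligomycin can also depress the uncoupled rate, but both groups receive it, and we cannot judge that effect well until the FCCP dose is right.

None of these needs to come first. We need to know whether treated cells have less capacity or simply tolerate less FCCP, and titration addresses that directly. If each condition reaches the same sustained rate at its own best dose, the first result reflected uncoupler sensitivity. If the treated maximum stays lower, we have evidence of an acute loss of capacity.

We can be fairly confident in the customary step. Let's use plate two to titrate FCCP in both conditions, at perhaps 0.125, 0.25, 0.5, 1, 2 and 3 µM, and plate three to repeat the comparison at each condition's best dose.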